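Dear student,

A blocking assay should reveal whether an antibody stops its target from working. After pre-incubation on ice, an antibody can block the human cell-death protein BAK yet appear useless against mouse BAK. It binds the mouse version more slowly, possibly because a loop must shift, and needs warmth beforehand.

Screens for bacterial iron-scavenging compounds can mislead too. Grow every soil isolate on succinate, and an excellent producer that prefers glucose may rank last. In both cases, uniform treatment conceals unequal needs.

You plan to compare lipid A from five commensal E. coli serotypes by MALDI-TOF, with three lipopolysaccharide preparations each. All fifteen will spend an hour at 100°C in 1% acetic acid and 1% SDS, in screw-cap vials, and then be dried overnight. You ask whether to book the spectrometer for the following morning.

That schedule assumes five strains respond alike to one treatment, and any that needs more will be shortchanged. Your hour in acid is the ice, or the succinate. A resistant strain could give three beautifully consistent spectra of an unrepresentative fraction, since uncleaved material hardly registers.

Belonging to one species doesn't guarantee equal cleavage, so book two days later and reserve spare material. First hydrolyse a little of each beside a proven strain, and silver-stain a gel. Any remaining O-antigen ladder should be fainter than a tenfold dilution of untreated material. Otherwise, move to 2% acid and SDS, then 4%, taking hourly aliquots for four hours. Unlike changing a carbon source, this can damage the product, so give each strain only what it needs. For any you escalate, allow time to compare spectra with an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.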